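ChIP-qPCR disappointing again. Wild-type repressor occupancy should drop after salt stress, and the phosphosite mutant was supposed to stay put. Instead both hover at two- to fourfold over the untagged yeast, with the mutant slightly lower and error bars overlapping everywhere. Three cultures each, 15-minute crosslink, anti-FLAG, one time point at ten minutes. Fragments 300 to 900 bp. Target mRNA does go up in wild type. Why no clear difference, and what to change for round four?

Most likely the enrichment is too close to background to reveal a drop, so the mutant remains untested. Optimise on unstressed wild type first, aiming for roughly tenfold. Shear to 200 to 500 bp, centre primers on the binding site, and normalise percent input to an unbound locus. If enrichment stays low, add DSG or EGS before formaldehyde to capture indirect binding, then try a 3xFLAG or multi-V5 tag.

Timing is the next suspect, since salt responses are transient and ten minutes could miss the release. For round four, sample both strains at 0, 2, 5, 10 and 20 minutes, and blot for FLAG in case the mutant is less abundant.

Before any more ChIP, measure target mRNA in the mutant. Normal induction would suggest those sites aren't needed to lift repression. If you mutated a whole cluster, though, try changing only the likeliest kinase sites before concluding that, since extra substitutions might loosen binding and hide a release defect.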